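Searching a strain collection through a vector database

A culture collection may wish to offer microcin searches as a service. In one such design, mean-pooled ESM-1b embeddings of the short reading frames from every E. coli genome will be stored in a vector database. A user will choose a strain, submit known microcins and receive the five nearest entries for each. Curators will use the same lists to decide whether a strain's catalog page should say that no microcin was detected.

The decisive setting is the index's distance measure. Cosine is a common default, and it can omit a true microcin from a genome's five nearest entries whichever other microcin is submitted. A database that returns only five entries gives the user no sign of the omission.

Create the index with L1 (Manhattan) distance, Σ|qᵢ − xᵢ|, or L2 (Euclidean) distance, √Σ(qᵢ − xᵢ)², for query q and stored vector x. Turn off normalization both at loading and at query time. On unit-length vectors, L2 gives exactly the cosine order, so changing the setting alone accomplishes nothing if the stored vectors were already scaled. In that case, reload the original averages. Populate the index with reading frames of 30–150 residues from all six frames, and have curators submit several microcins per strain.

Laboratories do not all see the same results, so test the service itself. Query complete genomes of known carriers, discard self-matches, and compare ranks under L1, L2 and cosine. If every measure fails, withhold negative catalog entries and examine the extracted frames and embeddings. If the chosen index consistently returns the known microcins among its five entries, open it to the curators.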